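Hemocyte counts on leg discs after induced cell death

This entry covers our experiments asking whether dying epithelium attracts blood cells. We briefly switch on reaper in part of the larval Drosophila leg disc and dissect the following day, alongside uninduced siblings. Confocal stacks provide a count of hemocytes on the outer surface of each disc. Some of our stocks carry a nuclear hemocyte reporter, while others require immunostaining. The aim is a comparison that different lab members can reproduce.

Treat washing as the step that selects which cells you count. Unwashed discs carry an erratic load of casual adherents, and roughly washed discs carry almost nothing. Either can hide recruitment. The supporting evidence is mostly from Myc competition and is inconsistent between labs, so verify it for leg discs in step 3.

1. **Use reporter stocks where possible.** Immunostaining adds washing. When it is unavoidable, log all washes and agitated incubations, and validate the full procedure in a reporter stock.

2. **Fix in 4% paraformaldehyde at room temperature for 30 minutes.** Keep the time constant, because fixation might also affect retention.

3. **Run a wash series before the real experiment.** Use induced discs, uninduced discs and an established recruiting condition. Mount some after each of zero to five 10-minute washes in PBS with 0.1% Tween-20, and some after complete staining. Use gentle rotation, since standing in buffer may not dislodge loose cells.

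4. **Graph cells per disc against washes and choose a working point.** Uninduced counts should be small and tightly grouped while the positive control remains occupied. Expect about three or four washes, although the force of agitation can shift this.

5. **Accept greater losses from controls.** Recruited cells appear to attach more firmly, so the retention gap is the signal. Dropping the washes to make the groups comparable would obscure it.

6. **Process independent samples with identical settings.** This prevents you from tuning the protocol to a desired answer.

7. **Consult the graph before accepting a negative.** Crowded, variable controls point to insufficient washing, while an empty positive control points to excess.

8. **Measure nuclear area.** Larger areas suggest flattened cells and provide evidence even on unwashed discs, although they do not measure adhesion directly.

9. **Record wash-resistant hemocytes per disc, with the number, length and agitation of washes.** The count depends on those settings and does not represent all contacts in the living animal.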